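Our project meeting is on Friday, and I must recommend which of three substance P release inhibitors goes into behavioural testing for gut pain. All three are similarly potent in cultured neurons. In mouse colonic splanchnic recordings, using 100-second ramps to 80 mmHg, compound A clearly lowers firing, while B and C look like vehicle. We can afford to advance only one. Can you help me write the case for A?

Postpone the choice and retest all three under prolonged distension. Your ramps evoke essentially no measurable substance P contribution, so B and C are behaving as selective inhibitors would. A's activity suggests an additional effect on excitability or transduction.

With atropine and nifedipine present (10 µM each), collect two reproducible 0-40 mmHg ramps at 1 mL/h. Treat separate colons with A, B, C, vehicle or 10 µM aprepitant, and continue treatment while filling once to 120 mmHg. Set the rate beforehand so that this takes around 10 minutes. Report firing above rest as a percentage of the second reference ramp's peak increase, then compare curve areas.

Expect full peptide inhibition to remove only about a third of the response. Favour a candidate that approaches aprepitant here while sparing short ramps and compliance, and confirm that it lowers bath substance P.

This assay has little validation, so rank nothing unless aprepitant works in your hands. Its pressures also exceed the physiological range, which means that it supports a mechanism without guaranteeing pain relief.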